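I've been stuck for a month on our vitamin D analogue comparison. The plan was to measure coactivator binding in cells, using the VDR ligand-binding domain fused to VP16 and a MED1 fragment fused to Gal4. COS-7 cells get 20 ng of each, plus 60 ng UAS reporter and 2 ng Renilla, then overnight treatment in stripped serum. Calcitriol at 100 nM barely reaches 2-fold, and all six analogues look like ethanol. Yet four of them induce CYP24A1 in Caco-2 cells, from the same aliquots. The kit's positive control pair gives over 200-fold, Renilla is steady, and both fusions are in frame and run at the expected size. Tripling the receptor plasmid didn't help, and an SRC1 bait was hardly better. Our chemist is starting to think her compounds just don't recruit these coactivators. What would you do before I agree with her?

I'd add RXRα before blaming her compounds. With calcitriol at only 2-fold, the assay can't support a negative result. Although Gal4 supplies the DNA binding, RXR can help its partners bind coactivators, and a shortage would explain why neither extra VDR nor another bait helped. It may not be limiting for VDR in COS-7, but one plate should tell you.

- Try 0, 10, 20 and 40 ng of RXRα plasmid, fused to neither Gal4 nor VP16, with ethanol or calcitriol, keeping total DNA constant. Use the lowest dose that works well for all compounds.
- Include bait plus empty VP16, with and without RXR. If your ethanol wells are far above this, basal binding is compressing the window, so reduce VDR.
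- If neither helps, swap to Gal4-VDR LBD with VP16-MED1, or try full-length VDR.

Once calcitriol gives around tenfold, run full analogue curves against both coactivators. If the four active compounds stay flat yet induce CYP24A1 in COS-7 too, her idea deserves a direct test by TR-FRET peptide recruitment.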